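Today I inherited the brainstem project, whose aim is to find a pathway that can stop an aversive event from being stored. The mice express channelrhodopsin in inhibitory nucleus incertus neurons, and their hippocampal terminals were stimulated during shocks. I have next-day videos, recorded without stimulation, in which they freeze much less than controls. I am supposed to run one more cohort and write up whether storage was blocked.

What does this stimulation actually do? It inhibits hippocampal somatostatin cells, and suppressing those during shocks can produce a memory that needs the same suppression for retrieval. My videos could look identical whether the memory is missing or merely inaccessible.

So I need to stimulate again at testing. A novel arena may suffice, as it can with direct somatostatin silencing, but some manipulations seem to need the training arena. Reports are inconsistent, and I should find out for myself in both.

I will counterbalance arena order a day after conditioning, give no shocks, and leave natural recall until last. Each visit gets two minutes of baseline, three of stimulation with unchanged fibers and settings, and two of recovery. My score is percent freezing during stimulation minus baseline, compared with equally treated fluorophore mice.

Could stimulation simply stop them moving? I will check before conditioning and add opsin mice shocked without light.

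If freezing rises and falls with the light only after pairing, I will write that fear was stored but natural cues retrieved it poorly.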